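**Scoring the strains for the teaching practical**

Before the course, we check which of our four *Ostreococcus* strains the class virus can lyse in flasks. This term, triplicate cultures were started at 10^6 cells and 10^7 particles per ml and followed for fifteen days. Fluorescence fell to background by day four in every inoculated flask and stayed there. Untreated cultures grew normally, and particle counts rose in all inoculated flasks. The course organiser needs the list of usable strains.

1. Score all four strains as lysed in liquid, because every inoculated flask collapsed while its control grew. Liquid screens understate host range when a strain that stays green is called resistant, although it might clear in soft agarose. Here no strain stayed green. Plates could add nothing to the list, so the flask results are sufficient.
2. Divide infected by control fluorescence at each reading and plot the whole curve. This accounts for differences in growth between strains and shows the organiser when students should expect to see the collapse.
3. Calculate ln(final particle concentration / initial particle concentration) for each flask, and record it separately, because lysis and production are different observations. Confirm the rises as usual by titrating on the isolation host against a cell-free control, since particle counts alone do not establish infectivity.
4. Send the organiser all four strain names, with the dose, light and temperature, so that the class can reproduce the conditions. Use the wording "lysed in liquid culture by day four", which states what was measured and answers the question asked.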